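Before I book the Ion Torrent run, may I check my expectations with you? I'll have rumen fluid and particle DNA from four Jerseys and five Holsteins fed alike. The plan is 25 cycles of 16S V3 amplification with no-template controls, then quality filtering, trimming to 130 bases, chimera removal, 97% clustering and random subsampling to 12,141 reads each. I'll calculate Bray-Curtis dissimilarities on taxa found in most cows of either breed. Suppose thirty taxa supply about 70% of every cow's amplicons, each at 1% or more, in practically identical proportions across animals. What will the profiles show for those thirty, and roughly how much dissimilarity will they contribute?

Extraction and PCR can favor some organisms, but the thirty proportions are already specified at the amplicon stage, so only later losses matter. Ion Torrent homopolymer errors and truncated reads can remove some sequences preferentially during filtering and trimming. However, a given sequence should suffer similarly in every cow on the run, and 97% clustering absorbs most small errors. This may shift the common profile slightly without separating animals.

Subsampling adds counting noise. The thirty share about 8,500 reads, and a taxon at 1% receives about 121, with a standard deviation of 11, so dropout is negligible. An average member receives about 283 reads and differs between two cows by roughly 19. Thirty such differences total about 560, which, divided by the pair's 24,282 reads, gives 0.023.

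The prevalence filter retains all thirty but discards some other reads, shrinking the denominator. Even removing every other taxon would raise the figure only to about 0.033.

The thirty should therefore appear in every cow at closely matching abundances, totaling about 70% of reads before the prevalence filter. They should contribute roughly 0.02 to 0.03 to pairwise Bray-Curtis dissimilarity, within and between breeds alike. Anything substantially greater would come from the remaining taxa.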